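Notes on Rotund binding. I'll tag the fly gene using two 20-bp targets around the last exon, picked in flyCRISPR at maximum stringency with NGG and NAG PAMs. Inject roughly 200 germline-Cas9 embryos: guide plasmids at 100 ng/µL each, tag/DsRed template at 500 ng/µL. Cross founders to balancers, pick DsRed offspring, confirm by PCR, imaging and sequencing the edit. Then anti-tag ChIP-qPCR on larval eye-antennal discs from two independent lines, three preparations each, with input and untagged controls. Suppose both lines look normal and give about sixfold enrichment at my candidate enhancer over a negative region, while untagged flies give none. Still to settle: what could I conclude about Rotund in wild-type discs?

Your tagged and untagged flies could differ by off-target Cas9 mutations as well as by the tag. To explain this result, though, a mutation would have to arise in both independent lines, persist through the crosses and create enrichment at this particular enhancer. With stringently chosen guides, that is remote.

Both lines do share the tag and, unless you excise it, the DsRed cassette, so any effect on protein level won't cancel between them. It would have to be large enough to drive Rotund onto a site it normally leaves empty. Expression from the native locus, normal-looking flies and the expected nuclear pattern on imaging would make that unlikely, especially if the flies are homozygous. A modest change in enrichment is more plausible than an invented site.

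The enhancer and negative region may also differ in accessibility. Input corrects for their abundance and amplification, and untagged discs control for antibody and bead background, but neither reproduces incidental crosslinking of a tagged nuclear protein to open chromatin. That effect is most troublesome with abundant proteins and very highly transcribed loci. It could contribute here, but is unlikely to supply the whole sixfold for an endogenously expressed factor at an ordinary enhancer. An unrelated active enhancer, assayed in the same DNA, would show its approximate size.

You could reasonably conclude that tagged Rotund occupies this enhancer region in larval eye-antennal discs, and that the native protein very probably does so in wild-type discs. Here, Rotund means the isoforms sharing the tagged end, including Roughened eye in the eye field, so a specifically antennal claim would need separated tissue. The result is an average over the disc at the resolution of your chromatin fragments. It doesn't distinguish direct DNA contact from recruitment by a partner, or show that binding regulates the enhancer.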